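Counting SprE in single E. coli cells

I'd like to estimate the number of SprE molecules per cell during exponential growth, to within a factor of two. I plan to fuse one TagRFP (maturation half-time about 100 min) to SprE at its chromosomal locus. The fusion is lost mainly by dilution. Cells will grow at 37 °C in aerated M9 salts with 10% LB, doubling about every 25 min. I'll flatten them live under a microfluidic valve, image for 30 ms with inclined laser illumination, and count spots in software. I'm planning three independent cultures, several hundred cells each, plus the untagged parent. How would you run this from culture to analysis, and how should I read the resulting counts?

I want the number of SprE molecules, but the camera sees only those whose tag has matured, so I need to compare maturation with dilution. In steady growth, the fluorescent fraction is the maturation rate divided by the sum of the maturation and growth rates. With half-times of 100 and 25 minutes, that is 25/(25 + 100), or 0.2. About four fifths of the fusions will be dark. To stay within a factor of two, maturation would have to be at least as fast as doubling, and here it is four times slower.

Nothing in the plan cancels this. The untagged parent measures false spots, and single-molecule brightness calibrations use only tags that already fluoresce. I could multiply by five, but that leans heavily on a maturation time that varies with temperature and oxygen, and it would not directly recover individual cells' numbers.

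I also wonder about overlapping spots. These should cost little at a few visible molecules per cell, but they will matter as counts approach ten or more, particularly with a brighter, faster tag.

As planned, then, I would read the counts as roughly a fifth of the true number, so two spots would suggest about ten molecules on average. I would instead use a fast tag such as mNeonGreen, whose roughly 10-minute half-time would make about 70% visible, and check that the fusion is intact and functional. I would keep cultures at low density for several generations, load them promptly while warm and aerated, and image each field once, immediately after flattening. I would set the threshold using the parent and single-step bleaching, subtract the parent's mean count, use integrated intensity for crowded cells, and apply the modest maturation correction. If TagRFP must stay, I would block translation and allow about five hours of aerated maturation, accounting for any degradation and residual division.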